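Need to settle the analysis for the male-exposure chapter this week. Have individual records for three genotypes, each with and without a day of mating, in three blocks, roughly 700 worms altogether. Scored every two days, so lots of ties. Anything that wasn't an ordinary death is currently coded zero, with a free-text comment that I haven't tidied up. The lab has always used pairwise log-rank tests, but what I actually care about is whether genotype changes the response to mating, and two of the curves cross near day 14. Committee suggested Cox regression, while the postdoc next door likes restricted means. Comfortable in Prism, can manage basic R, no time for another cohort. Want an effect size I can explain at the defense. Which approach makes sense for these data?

I'd use restricted mean survival time with a genotype by mating interaction. It tolerates crossing curves and gives an effect in days: "mating cost the mutant three more days than wild type." Pairwise log-rank tests don't test that interaction, and a single Cox hazard ratio misleads when the effect reverses over time.

Tidy those comments first, though. Sort the zeros into lost, bagged, ruptured and alive at the end, then tabulate them by group. Mating can change bagging and rupture differently across genotypes, so censoring them could create or hide your interaction. If any genotype is a spermless female such as fog-2, similar totals can hide heavy losses to rupture in virgins and to bagging after mating. That varies between labs, so check your own table. Keep your current rule as the primary analysis, repeat it counting bagged and ruptured animals as deaths, and report both.

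Before comparing effects, fix a cutoff day when all six groups still have worms at risk. In R, get pseudo-values with pseudomean from the pseudo package, then fit lm(pseudo ~ genotype * mating + block), with block as a factor and robust standard errors from sandwich. Calculate the pseudo-values within each group, since censoring probably differs. Report each genotype's mating cost and the differences between costs with 95% confidence intervals, and check that the direction holds across blocks and nearby cutoffs. Ties are no obstacle.

Draw the Kaplan-Meier curves in Prism. For the committee, add a Cox model with the same interaction, block strata and Efron ties, checking proportional hazards with cox.zph.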